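## Digest plasma before precipitating it

Broad plasma panels of steroids, steroid conjugates and prostaglandin metabolites are usually prepared by precipitating protein directly, or by first adding phosphoric acid to release bound analytes. In spiked, charcoal-stripped plasma processed by precipitation and solid-phase extraction, phosphoric acid lowers recovery, whereas a brief proteinase K digestion raises it.

## What to do

The digestion settings below are workable starting values.

1. Mix 250 µL EDTA plasma with 10 µL internal standards (50 ng/mL) for 5 minutes at 4 °C.
2. Add 5 µL proteinase K (20 mg/mL) and 5 µL 0.25 M calcium chloride. Shake at 2000 rpm for 15 minutes at 37 °C.
3. Add 125 µL 0.1 M zinc sulfate and 250 µL cold methanol. Shake at 1200 rpm, then centrifuge at 3220 × g, each for 10 minutes at 4 °C.
4. Dilute 375 µL supernatant with 225 µL water to about 25% methanol. Excess organic solvent weakens retention of polar analytes.
5. Load onto 10 mg HLB sorbent conditioned with acetonitrile, then water. Wash with water, then 5% acetonitrile, and elute with acetonitrile, using 500 µL per solvent step.
6. Dry under nitrogen at 45 °C and reconstitute in 100 µL methanol/water (2:3).

Expect the whole procedure to recover roughly three quarters or more of each analyte class on average. Avoid MTBE extraction and MAX sorbent, which lose conjugates.

## Why it might work

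Plasma steroids largely bind proteins, and proteinase K is a broad-specificity protease stabilized by calcium. Digestion may free analytes otherwise trapped in the pellet. Alternatively, calcium and warm shaking could produce the gain, making the enzyme unnecessary. The recipe works either way. Why phosphoric acid lowers recovery is unknown.

## Checking your system

If your matrix differs or recovery stays poor, process triplicates of one native pool with and without enzyme, keeping calcium and warming identical. Compare raw analyte peak areas, since internal-standard correction can hide a gain, and keep the enzyme if they rise.

## Scope and default

These recoveries apply to spiked, stripped plasma on Oasis HLB; Strata-X Pro also performs well. The workflow runs on native human and cattle plasma, but digestion's benefit for endogenous analytes is untested, notably in pregnancy plasma rich in binding proteins. Serum, larger volumes, parent prostaglandins and other acids or proteases are also untested, so treat the recipe as a starting point there.

By default, skip phosphoric acid, digest with proteinase K before precipitation, and load onto HLB at about 25% methanol.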